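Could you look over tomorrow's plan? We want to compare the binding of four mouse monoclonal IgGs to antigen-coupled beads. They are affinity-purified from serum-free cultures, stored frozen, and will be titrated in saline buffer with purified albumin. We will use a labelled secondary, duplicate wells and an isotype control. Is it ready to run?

With indirect detection, I always ask what arrives alongside the target, since other components can smother a signal and erase weak positives. In unheated mouse serum, complement can do this, lowering bead readings two- to tenfold. Laboratories' findings are mixed, so people testing serum should check untreated aliquots against ones heated at 56°C for 30 minutes.

That interference requires active complement in the well. Your antibodies are purified from cultures without serum, and your diluent contains none either, so there is nothing to inactivate. Go ahead without heating. Titrate all four over the same concentrations, run your duplicates and isotype control, and compare the binding curves in the usual way.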